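Fluorescent tagging is meant to reveal where a protein lives. In nematode neurons, however, mNeonGreen makes nearly immobile specks without any partner, probably by aggregation, so it could give a diffuse protein a false address. More generally, a reporter is a physical object that can change what it reports.

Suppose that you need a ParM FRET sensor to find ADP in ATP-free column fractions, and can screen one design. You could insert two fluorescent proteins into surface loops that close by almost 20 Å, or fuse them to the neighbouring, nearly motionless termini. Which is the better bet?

One option embeds large objects in a moving mechanism, where they can interfere with it.

| Part | Neuron | Sensor |
|---|---|---|
| Addition | mNeonGreen | Two insertions |
| Probable effect | Clumping | Impaired folding or closure |
| False conclusion | Protein occupies organelles | ParM makes poor sensors |

Expect the loops to give fewer hits, despite their large movement. Relocating a self-aggregating tag may achieve nothing, but here location matters.

Take the termini. They can give a good ParM sensor with little change in separation, probably because the fluorophores swivel. Keep ParM intact, and test five donors against five acceptors, including circular permutants. Compare full spectra at low and high ADP, accepting either direction of response provided that the peaks reproducibly oppose each other.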